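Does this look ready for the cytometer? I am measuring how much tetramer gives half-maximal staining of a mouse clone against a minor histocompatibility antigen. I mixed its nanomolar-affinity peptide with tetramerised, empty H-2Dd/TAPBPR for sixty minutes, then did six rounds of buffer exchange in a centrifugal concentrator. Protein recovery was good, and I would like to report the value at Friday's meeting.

**Best answer:** Today's value could be two or three times too high, making your clone look less avid than it is. Sixty minutes leaves TAPBPR attached to H-2Dd despite your peptide's affinity, and attached chaperone stays through every spin.

Add peptide again, tenfold over MHC monomer by moles, and give it a full night at 4 °C. Rewash, then compare it with peptide-free stock by SDS-PAGE. Titrate once your lane has lost the TAPBPR band near 45–50 kDa. Peptides may differ, so if it remains, incubate longer and verify binding.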